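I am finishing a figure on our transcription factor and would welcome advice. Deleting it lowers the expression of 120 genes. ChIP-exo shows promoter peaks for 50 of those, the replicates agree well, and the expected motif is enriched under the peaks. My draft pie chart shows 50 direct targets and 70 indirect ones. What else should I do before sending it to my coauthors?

Scan those 70 promoters for the motif, including just beyond the transcription start, and give genes with proximal matches their own slice, labeled "possibly direct." Even reproducible ChIP can miss a sizable share of bound sites, sometimes right beside the start. How many varies by factor, so check your recovery of independently confirmed targets.

Another strong ChIP dataset may rescue many genes, but absence from both cannot rule out binding. Keep that slice until you test it without antibodies or crosslinking, by motif mutation or, given adjacent pyrimidines, UV damage footprinting.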